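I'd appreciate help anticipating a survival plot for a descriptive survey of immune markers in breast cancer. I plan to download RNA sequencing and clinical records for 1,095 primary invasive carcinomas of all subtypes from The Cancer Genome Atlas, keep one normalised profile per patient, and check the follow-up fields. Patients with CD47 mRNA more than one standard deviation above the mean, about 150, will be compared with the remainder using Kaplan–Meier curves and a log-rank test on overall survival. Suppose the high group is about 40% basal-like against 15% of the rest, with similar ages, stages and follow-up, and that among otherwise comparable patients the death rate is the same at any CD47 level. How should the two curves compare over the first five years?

Reading a Kaplan–Meier comparison as a marker's effect works best in trial-like groups that are otherwise alike. Yours match on age, stage and follow-up, but breast cancer is a mixture of diseases, and your cutoff enriches for basal-like tumours. These cause more deaths in the first few years than the luminal tumours that dominate the remainder.

If basal-like patients have roughly 1.5 to 2 times the early death rate of the others, mixtures of 40% and 15% give a hazard ratio of about 1.1 to 1.2. That is a real but modest shift.

The log-rank test also works best with plentiful events and proportional hazards. This cohort has short follow-up, so your high group may contribute only around 15 to 25 deaths by five years. The basal-like excess also fades later, diluting a test over the whole follow-up.

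You should expect the CD47-high curve to run somewhat below the other, by roughly two to four percentage points at five years, perhaps 79% against 82%, even though CD47 itself has no effect. The log-rank test will probably be nonsignificant, and noise could hide or reverse the gap. Show curves within PAM50 subtypes or fit a subtype-stratified Cox model, where the expected hazard ratio is about 1.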